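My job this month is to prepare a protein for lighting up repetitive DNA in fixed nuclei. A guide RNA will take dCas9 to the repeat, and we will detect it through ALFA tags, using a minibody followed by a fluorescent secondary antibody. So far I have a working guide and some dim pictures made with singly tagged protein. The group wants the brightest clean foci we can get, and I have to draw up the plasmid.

I should put six ALFA tags on each end of dCas9. Three per end feels safer for the protein, but it would cost me about half the signal, because with this antibody stack brightness roughly tracks tag number from three to twelve. Twelve per end overshoots, giving weaker labelling and more background, possibly by impairing dCas9. Short linkers bring no measurable gain, so I won't substitute them for copies. Support for this is limited to an abundant plant repeat, so I will check brightness and background against our old protein at equal concentrations.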